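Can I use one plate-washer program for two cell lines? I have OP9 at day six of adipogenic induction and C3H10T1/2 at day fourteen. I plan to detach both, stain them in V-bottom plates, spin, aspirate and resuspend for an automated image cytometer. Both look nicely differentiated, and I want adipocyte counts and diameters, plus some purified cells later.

Find out where each line's adipocytes go before aspirating anything. Your program keeps only pellets, and C3H10T1/2 adipocytes can float straight into the waste, as can those from human marrow stroma or mouse ear mesenchyme. Switching everything to skimming would fail too. Your OP9 pellet will probably contain the whole differentiation range, around 7–40 µm, including many cells larger than 35 µm. The cause of this difference isn't known.

Run each line by hand first. Put aside some mixed, unspun suspension, spin the rest gently, and image the surface, liquid and pellet with nuclear and lipid stains. Compare counts and sizes with the unspun sample, especially beyond 30 µm. Complete recovery hasn't been established for either route, so let that comparison decide what you keep. Use droplet morphology alongside diameter to call cells mature.

For your purified cells, take off and wash any floating layer. Where adipocytes settle, or you want set diameters, use gentle size sorting, such as a calibrated micropillar array. Ordinary fluorescence sorting can lose at least half of the big OP9 cells.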